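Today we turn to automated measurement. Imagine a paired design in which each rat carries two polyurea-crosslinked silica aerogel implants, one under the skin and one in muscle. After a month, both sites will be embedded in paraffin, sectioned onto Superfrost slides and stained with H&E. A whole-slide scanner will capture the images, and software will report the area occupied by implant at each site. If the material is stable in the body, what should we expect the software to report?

You might predict a full implant profile at both sites. In fact, you should expect missing implants, even if the material is perfectly stable. This aerogel comes through fixation and embedding, and it can be cut with the tissue. But in 5 µm paraffin sections it readily detaches early in H&E, because it does not adhere well enough to Superfrost. Poly-L-lysine and silane slides have the same weakness. The scanner measures only what is left on the glass, and pairing sites within an animal cannot restore what has washed away.

The remedy is to mount the sections on egg albumin-coated glass, where the aerogel stays through staining and coverslipping. Here is how you set that up.

First, fix in formaldehyde and embed as usual. The material is hard, so allow several attempts to get a uniform section.

Second, select a block in which you can see implant at the cut face. Put several consecutive sections alternately on your usual slides and on albumin slides.

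Third, dry and stain them all together, so that handling cannot account for a difference. Look for the aerogel before dewaxing, and look again after coverslipping.

Fourth, act on what you see. If it was gone before dewaxing, work on cutting or transfer. If only albumin kept it, use albumin. If both kept it, your usual slides will do. If neither did, albumin alone is insufficient in your system, and the batch should wait.

Fifth, if a service lab does the work, name the coating in your request.

What about slides already stained and scanned with a hole where the implant belongs? Recut those blocks onto albumin. If that is impossible, mark the implant area and any disrupted boundary as not assessable, and keep the software's zero out of your degradation results.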